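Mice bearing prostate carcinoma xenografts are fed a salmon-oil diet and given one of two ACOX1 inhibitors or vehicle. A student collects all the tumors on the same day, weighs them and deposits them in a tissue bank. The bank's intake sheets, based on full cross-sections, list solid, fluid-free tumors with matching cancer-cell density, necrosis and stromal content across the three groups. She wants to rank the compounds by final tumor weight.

**1. Which detail would catch a pathologist's eye?**

Composition matches across groups, so each gram represents a similar amount of living cancer.

**2. When would weight be a poor guide?**

Limited evidence suggests that ACOX1 inhibition with fish oil can deplete cancer cells while fluid, necrosis and possibly stroma maintain bulk. Non-necrotic, pan-keratin-positive cells across whole sections then become the primary measure. The intake sheets show no such imbalance.

**3. How should she proceed?**

She should use weight as planned, comparing log weights by analysis of variance and reporting ratios between groups with confidence intervals.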